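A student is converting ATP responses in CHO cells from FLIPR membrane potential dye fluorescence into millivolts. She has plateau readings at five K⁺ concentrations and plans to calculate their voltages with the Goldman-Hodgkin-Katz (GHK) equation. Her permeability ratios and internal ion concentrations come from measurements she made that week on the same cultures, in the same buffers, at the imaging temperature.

**1. Her permeabilities were measured in these very cells. Why does that matter?**

GHK calibration underestimates responses when borrowed ratios overstate Na⁺ or Cl⁻ permeability and compress the voltage span. She has borrowed nothing.

**2. Should she change her plan?**

No. GHK is reasonable with measured inputs, so she should calculate each step's voltage as intended.

**3. How does she obtain millivolts?**

She regresses ln(F/F0), the logarithm of background-subtracted fluorescence over baseline, on those voltages. Dividing each ATP response's ln(F/F0) by the slope gives its voltage change.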